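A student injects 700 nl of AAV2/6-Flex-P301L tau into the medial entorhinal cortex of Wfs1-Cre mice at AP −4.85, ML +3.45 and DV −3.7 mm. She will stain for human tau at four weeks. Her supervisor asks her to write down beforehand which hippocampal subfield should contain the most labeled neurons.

**What should she predict?** She should expect dentate gyrus tau, with weaker CA1 labeling, because DV −3.7 is a ventral placement.

**Why doesn't the driver guarantee CA1?** Wfs1-positive neurons are known for projecting to CA1, but the destination also depends on injection depth. Dentate tau here would not imply that Cre specificity failed.

**How could she get CA1-selective spread?** She should keep AP and ML unchanged and inject at DV −3.3. Evidence for this shift is limited, so she should first trace axons from both depths with a Cre-dependent reporter.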